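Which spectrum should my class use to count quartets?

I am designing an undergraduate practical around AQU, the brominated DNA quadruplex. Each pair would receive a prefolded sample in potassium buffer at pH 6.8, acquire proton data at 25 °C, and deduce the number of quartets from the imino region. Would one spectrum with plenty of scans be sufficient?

Your students would get three, and the answer is four. AQU's cytosine-capped quartet has no visible imino signal at pH 6.8. Have them add acid to the prefolded sample in steps, reaching pH 4 without reheating, and check in the aromatic region that the fold and its proportion persist. Supply NOE assignments so they can confirm that the emerging signal belongs to a quartet. Its four protons overlap, so they must integrate. Tell them to choose the spectrum with the fullest quartet signal and divide AQU's Hoogsteen imino area by four times the area of one of its protons.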